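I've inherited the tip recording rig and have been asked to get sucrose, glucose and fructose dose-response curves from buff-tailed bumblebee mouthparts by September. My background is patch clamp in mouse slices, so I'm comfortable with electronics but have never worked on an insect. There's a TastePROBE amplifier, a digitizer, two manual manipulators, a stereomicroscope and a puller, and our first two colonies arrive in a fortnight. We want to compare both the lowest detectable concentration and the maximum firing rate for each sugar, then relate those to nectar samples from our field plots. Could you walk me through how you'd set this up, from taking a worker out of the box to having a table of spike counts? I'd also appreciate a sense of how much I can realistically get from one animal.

I'd record from the galeal A-type bristles. Chill a worker until still, remove the head and wax it down with the galeae exposed. Insert a chlorided silver reference into the head and keep the cut moist. Break pulled capillaries to about 20 µm and fill just before use. Sliding one over a bristle tip both stimulates and records, with no seal needed.

Use bristles 1 to 3, counting from the galea's tip, in every bee. Bristles 4 to 6 tend to fire more to water, with spikes you can't sort from the main sugar neuron's. Sugars can suppress that firing, so subtracting the blank can bias your thresholds. Confirm the pattern with water while practising.

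Try water and 0.1, 0.3, 1, 3, 10, 30, 100, 300 and 1,000 mM sugar, adding 1 mM KCl throughout if contact is poor. Sample at 20 to 30 kHz and filter around 100 to 3,000 Hz. Use two-second contacts three minutes apart, ascending within sugars and randomising sugar order. Refresh the tip before each contact, because evaporation concentrates it, and repeat a sucrose standard to track rundown.

Count threshold crossings from 0.1 to 1.1 seconds, checking bursts by eye. Save one row per contact with colony, bee, bristle, sugar, concentration and count. Fit curves for maximum rate, and define detection as reliably exceeding the blank. Nectar will often saturate these neurons, so test dilutions too.

Expect two or three bristles, tested in rotation, over about two hours per bee. If preparations fade sooner, run one sugar each. Allow two weeks' practice, then aim for 10 to 15 bees per sugar across both colonies.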